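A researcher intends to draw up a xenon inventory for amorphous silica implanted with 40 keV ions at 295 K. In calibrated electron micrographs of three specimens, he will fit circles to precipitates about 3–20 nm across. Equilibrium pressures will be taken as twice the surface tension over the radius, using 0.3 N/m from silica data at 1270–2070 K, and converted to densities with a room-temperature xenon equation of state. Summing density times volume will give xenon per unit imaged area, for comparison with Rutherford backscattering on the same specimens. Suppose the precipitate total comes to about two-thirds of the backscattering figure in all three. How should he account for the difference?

The borrowed surface tension is a natural suspect, so it is worth sizing first. His assumed pressures run from about 60 MPa in the 20 nm precipitates to 400 MPa in the 3 nm ones. Room-temperature xenon is already a dense, stiff fluid there, at roughly 2.4–3.3 g/cm³. Doubling the surface tension would raise densities by only about 10–15%, whereas closing the gap requires 50%. That would take pressures of order a gigapascal or more, even in the large precipitates that dominate the volume. Such overpressure is unlikely because silica flows under ion irradiation, relaxing stress.

Handling could also remove xenon. Thinning can cut into a layer only tens of nanometres deep, and electron irradiation can rearrange silica and open shallow precipitates. However, loss before both measurements cannot explain a difference between them. It would take removal of a third of the xenon between measurements, or selectively from the imaged areas. That is unlikely with an intact implanted face and modest exposure, and comparing first and later images would check the beam's effect.

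The larger distinction is what each method counts. Backscattering detects xenon in any state, while his circles include only visible precipitates. Implantation deposits atoms individually, and at 295 K they have little mobility outside collision cascades. Silica's open network can readily retain a substantial share as single atoms and tiny clusters.

He should report that roughly two-thirds of the retained xenon is in resolved precipitates, with the remainder most likely dispersed in the glass or in clusters below about 3 nm. He should not adjust the surface tension to force agreement. The remainder is an estimate by difference and needs a sizing uncertainty, since a systematic 5% diameter error changes the inventory by about 15%. A xenon X-ray signal from areas between visible precipitates would support the assignment directly.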